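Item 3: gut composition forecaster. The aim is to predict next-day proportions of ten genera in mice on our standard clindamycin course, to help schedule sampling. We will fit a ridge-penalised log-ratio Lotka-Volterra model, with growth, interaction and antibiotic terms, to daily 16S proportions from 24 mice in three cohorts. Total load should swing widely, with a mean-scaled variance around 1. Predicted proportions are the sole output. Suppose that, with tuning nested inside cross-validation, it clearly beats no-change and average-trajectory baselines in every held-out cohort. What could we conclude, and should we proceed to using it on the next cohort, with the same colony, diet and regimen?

Large swings in total load matter to a Lotka-Volterra model because interactions depend on absolute abundance, which proportions do not reveal. With a mean-scaled variance around 1, the log-ratio form may approximate the underlying dynamics poorly, and its coefficients could differ from the true interactions even in sign. Here, though, only the predicted proportions will be used, and their accuracy is tested directly.

Could the stated win arise without useful forecasting? Day-to-day persistence would flatter almost any model, but the no-change baseline captures that. A stereotyped collapse and recovery after clindamycin would do so too, but the average trajectory captures that. Holding out whole cohorts prevents samples from the same mouse, cage or cohort from appearing on both sides of the split, and nested tuning keeps the penalty from being chosen on the test data. One lucky cohort cannot explain a clear win in all three. The model might be exploiting a regular association between composition and load, or a consistent 16S bias, but either should carry over to the same procedure in the same colony.

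Had it lost, unmeasured load would have been one plausible cause, along with noise and too many parameters for 24 mice. Measuring load might then have helped. Given a win, whatever error those limitations cause is already included in the held-out performance. Three cohorts cannot guarantee that a fourth will behave alike, but keeping the colony, diet and regimen fixed makes the intended use close to the one tested, and the likely cost of a miss is a poorly timed sample.

We could conclude that the model forecasts next-day proportions better than those two baselines under these conditions, which establishes nothing about how the genera actually interact. On that result, we should proceed to use it for scheduling the next cohort as planned.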